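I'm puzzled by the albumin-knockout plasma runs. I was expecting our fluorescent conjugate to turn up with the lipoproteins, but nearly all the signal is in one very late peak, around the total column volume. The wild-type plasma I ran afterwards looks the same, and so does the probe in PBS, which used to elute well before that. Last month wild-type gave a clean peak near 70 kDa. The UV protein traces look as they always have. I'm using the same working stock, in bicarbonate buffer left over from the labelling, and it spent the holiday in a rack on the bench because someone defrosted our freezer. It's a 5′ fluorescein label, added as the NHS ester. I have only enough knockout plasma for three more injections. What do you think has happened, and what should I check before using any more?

Your stock has most likely degraded, leaving fluorescein free or on a tiny fragment. The shift in PBS and normal UV traces point to the probe, so these runs say nothing about lipoprotein binding. The dye's amide bond is fairly stable, so I'd suspect microbial nucleases first, then cleavage of a labile linker in warm bicarbonate.

1. Run the stock on denaturing PAGE beside free carboxyfluorescein and any unaffected aliquot. LC-MS can locate the break.
2. Use that aliquot if intact, or label and purify a new batch. Store it frozen and dark in TE at pH 7.5.
3. Confirm the original elution in PBS and the 70 kDa peak in wild-type before injecting knockout plasma. If yours is a fatty acid phosphorothioate conjugate, intact probe may stay near 70 kDa even without albumin, since similarly sized proteins can bind the backbone.

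Check whether the plasma thawed too, since that can alter lipoproteins.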